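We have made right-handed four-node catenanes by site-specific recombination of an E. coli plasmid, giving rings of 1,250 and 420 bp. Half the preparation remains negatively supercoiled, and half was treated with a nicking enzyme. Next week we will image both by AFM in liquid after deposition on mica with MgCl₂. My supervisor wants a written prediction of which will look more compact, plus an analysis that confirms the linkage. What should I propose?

Predict more clustering in the nicked half, provided few plectonemes survive deposition. Test that condition first with supercoiled and nicked unlinked plasmids in your buffer.

Solution behavior suggests the opposite, but adsorption can redistribute ΔLk = ΔTw + Wr toward twist, and with Mg²⁺ you should expect most supercoil crossings to vanish. The positive writhe induced by right-handed linking then matters. A nicked large ring can form a positive loop with the small ring around it, while a negatively supercoiled one resists and stays open. This mechanism is plausible, though not independently confirmed.

Score shapes first, using the number of crossing regions and their outgoing branches. Allow open, taut, bow-tie, clustered and unclassified categories. Dropping untraceable molecules beforehand would selectively remove clusters.

Then check linkage on molecules with separated crossings, at 0.5–1 nm per pixel. Take height profiles along both duplexes at each crossing. The one wider at half maximum lies on top. Distrust calls where 1 − (smaller width / larger width) falls below about 0.26, and see whether flipping the weakest changes the topology.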